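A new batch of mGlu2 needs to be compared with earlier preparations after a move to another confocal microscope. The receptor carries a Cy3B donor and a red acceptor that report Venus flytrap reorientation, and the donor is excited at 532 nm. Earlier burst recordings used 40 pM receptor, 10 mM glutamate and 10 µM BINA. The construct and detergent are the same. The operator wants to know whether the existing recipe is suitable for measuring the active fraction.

The deciding detail is that Cy3B is excited at 532 nm, where 10 µM BINA works. Keep the existing recipe.

BINA's fluorescent background becomes a concern under 488 nm excitation. With AF488, the dose should drop to 1 µM, which is reported to leave bursts distinguishable while supporting full reorientation in saturating glutamate. That caution rests on a qualitative observation from a single setup, and it gives no reason to alter a green-excited measurement. Proceed with the normal routine.

1. Dilute the receptor to 40 pM with 10 mM glutamate and 10 µM BINA. Use the same buffer as before, such as pH 7.4 buffered saline containing 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Keep the usual ligand stock so that the solvent content matches the earlier runs.

2. Take the customary blanks, omitting protein, with and without ligand at the working laser power. As on any microscope, background should lie well beneath the burst-search threshold. Estimate that threshold as the inverse of the longest allowed gap between photons, so that 0.16 ms gives about 6 kHz. Clean blanks call for no reduction in ligand.

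3. Collect bursts and apply the standard correction, corrected counts = raw counts − background rate × burst duration. Use a separate rate for each channel and ligand condition, because residual donor background makes FRET read low and stoichiometry read high.

4. Obtain the active fraction from the reorientation histogram. No additional dose comparison is needed, since the concentration has not been lowered and the detergent, agonist and receptor variant are unchanged.

5. Compare the batches by their state populations, and record the dye pair, excitation wavelength and 10 µM dose with the result.

Revisit the concentration if the assay later moves to a bluer donor. For the present comparison, changing it would only introduce an unnecessary difference between batches.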